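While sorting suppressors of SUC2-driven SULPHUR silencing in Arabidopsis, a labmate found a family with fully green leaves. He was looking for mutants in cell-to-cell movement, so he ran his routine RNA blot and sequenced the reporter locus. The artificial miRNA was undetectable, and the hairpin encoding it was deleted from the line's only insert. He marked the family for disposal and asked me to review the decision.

Discarding candidates for low amiRNA is routine, but it can lose movement mutants, some of which also accumulate less. When the source still makes amiRNA, one should first compare the receiving/producing tissue ratio with the parent's, using epidermis/vasculature for SUC2. A reduced ratio suggests poor movement.

In this family the hairpin is gone, so there is no amiRNA to move, and the deletion fully explains the green leaves. Neither tissue ratios nor a cross to an epidermal ATML1 reporter is warranted. He should record the broken reporter and discard the family.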